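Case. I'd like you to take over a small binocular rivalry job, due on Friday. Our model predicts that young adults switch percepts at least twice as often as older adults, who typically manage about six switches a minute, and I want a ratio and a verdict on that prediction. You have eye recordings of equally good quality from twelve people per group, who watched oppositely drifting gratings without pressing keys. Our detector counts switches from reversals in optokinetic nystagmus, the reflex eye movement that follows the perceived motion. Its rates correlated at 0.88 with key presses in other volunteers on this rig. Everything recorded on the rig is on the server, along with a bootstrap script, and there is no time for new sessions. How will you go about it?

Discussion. I could count switches, divide the young mean by the older mean and bootstrap over people. The prediction concerns a ratio, though, so I need to know whether detected rates are proportional to perceived rates.

Poorer recordings in older people would worry me, but quality is equal. Differences in reaction time cannot matter because nobody pressed keys. Twelve per group may give a wide interval, which the bootstrap will show. If the detector misses the same fraction of switches in everyone, that cancels.

False switches would not cancel. Brief eye reversals without any perceptual change could add a steady background, and a correlation of 0.88 says nothing about that, because adding a constant leaves a correlation untouched. If the true rates were twelve and six, three spurious events a minute would give fifteen and nine, a ratio of 1.67. I could reject a correct model. Missing brief percepts in fast switchers could also compress the ratio. I don't know that either happens, but with a baseline of six it would take little.

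Can I find out without new sessions? The correlation came from volunteers who pressed keys on this rig, and everything recorded there is on the server. Their paired data should let me plot detector rate against reported rate and estimate the intercept, slope and any curvature. Key presses are imperfect too, and noise in them can inflate an intercept, so I would read that fit alongside the aligned traces, where spurious reversals should appear within long, steadily reported percepts. Applying the result to both age groups remains an assumption, especially if few volunteers switched slowly.

I am confident this is worth an afternoon. I will calibrate the detector on those sessions, convert both groups' rates, and extend the bootstrap to resample the calibration volunteers as well. On Friday I will report the corrected ratio beside the raw one, calling the prediction supported if the corrected interval lies above two, contradicted if it lies below, and unresolved if it spans two.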